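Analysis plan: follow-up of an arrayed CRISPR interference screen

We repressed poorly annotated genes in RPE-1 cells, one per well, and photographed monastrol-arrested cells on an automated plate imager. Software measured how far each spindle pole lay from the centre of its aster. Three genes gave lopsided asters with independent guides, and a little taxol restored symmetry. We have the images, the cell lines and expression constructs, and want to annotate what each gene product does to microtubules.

All three hits will initially be annotated as "involved in spindle microtubule dynamics, direction unknown". Calling them growth inhibitors could reverse their real roles, because losing an assembly promoter can also give lopsided asters that taxol corrects. Automated scoring and extra guides cannot resolve this ambiguity.

Confirmation. We will rescore each line after three hours in 70 µM monastrol, with and without 2 nM taxol. A rescued increase in asymmetry qualifies it for the experiments that decide direction.

Primary cellular outcome. Repressed and control cells will spend an hour on ice before receiving warm medium. We will fix a time course and calculate prometaphase spindle volumes from z-stacks. Delayed recovery will suggest that the protein supports assembly. A sample fixed before warming will reveal cold-resistant remnants, which could give either line a head start.

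Primary biochemical outcomes. We will incubate each purified protein at 1 µM with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, at a concentration where buffer and BSA controls remain unassembled. Any rise in absorbance at 340 nm will be checked for filaments by microscopy, since aggregates and bundles also scatter light. Inhibition will be tested with enough tubulin for controls to assemble.

For stability, we will polymerise 12 µM tubulin for an hour without taxol, with protein titrated to about 5 µM. After 30 minutes of chilling and a cold spin, we will compare pellet/(pellet + supernatant) against buffer.

Decision rule. A gene receives a directional annotation only when cellular and biochemical outcomes agree, whatever its asters seemed to imply. Statements about plus-end speed will require mitotic EB3 tracking, because bulk measurements mix nucleation, elongation and stability.

Limits. Evidence for this ambiguity is narrow and laboratories report mixed results, so it may not extend to RPE-1 cells. Anyone using this plan should check by comparing each hit's aster phenotype with its independently determined role.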